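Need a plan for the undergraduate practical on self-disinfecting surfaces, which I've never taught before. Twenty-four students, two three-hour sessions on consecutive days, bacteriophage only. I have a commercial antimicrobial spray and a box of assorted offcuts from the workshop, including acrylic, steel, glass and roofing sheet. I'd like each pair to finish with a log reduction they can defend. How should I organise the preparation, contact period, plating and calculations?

I'd have every pair compare sprayed and unsprayed coupons of one material, plating on day one and counting on day two. Use phi6 with Pseudomonas syringae, as enveloped phage is more likely to respond. MS2 with E. coli is hardier but may barely be affected.

Give four pairs each acrylic, glass and stainless steel. Keep the roofing as an extra once identified, since copper, zinc or lead could inactivate phage unaided, and old cement sheet may contain asbestos. Cut 25 mm squares, smooth the edges, wash and disinfect them, then spray half and dry overnight. Check that the spray claims residual activity, as alcohol alone leaves none.

Rehearse a week ahead, choosing a contact time that gives 2 to 3 log. Also check your neutraliser, such as Dey-Engley broth, because it can harm phi6 or fail to stop the spray. About 100 PFU held for 30 minutes in buffer, neutraliser and neutralised washings from a sprayed coupon should give counts within twofold. If not, try dilution in plain broth and recheck.

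On day one, give each pair three sprayed coupons, three unsprayed and another unsprayed for immediate recovery. Add 20 µL of phage at 10^8 PFU/mL, cover with a film square and hold in a humid box for about 30 minutes, staggering the starts. Vortex coupon and film in 10 mL of neutraliser, then plate 100 µL of neat to 1 in 1,000 dilutions in soft agar with host. Keep the agar near 45 °C and incubate at 25 °C overnight. Allow 400 plates, including host-only controls and spares.

On day two, count plates with roughly 20 to 200 plaques. PFU per coupon is the count times the dilution factor times 100. Subtract the mean log for sprayed coupons from that for unsprayed coupons held equally long, and report both standard deviations. Blank neat plates mean fewer than 100 PFU, so students should report a "greater than" reduction. Have pairs also compare their unsprayed coupons with immediate recovery. If a bare metal loses much more phage than bare acrylic, it may be masking the spray's effect, so report the reduction against acrylic too, labelled as metal and spray combined.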